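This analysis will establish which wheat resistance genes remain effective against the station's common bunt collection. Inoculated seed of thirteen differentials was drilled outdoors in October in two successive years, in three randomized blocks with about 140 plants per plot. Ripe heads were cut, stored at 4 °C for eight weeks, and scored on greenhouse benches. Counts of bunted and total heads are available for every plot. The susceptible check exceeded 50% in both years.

A hasty verdict would wrongly discard genes if it applied the 10% cutoff to plants given long, constant vernalization and then grown indoors, which can inflate bunt incidence. These plants grew to maturity in the field. Only harvested heads entered the cold store and greenhouse, so the usual cutoff applies.

We will calculate 100 × bunted heads / total heads for each line and year. Genes above 10% in both years will be declared overcome by this collection, and those at or below it in both will be retained. Borderline or inconsistent lines will receive another field season.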